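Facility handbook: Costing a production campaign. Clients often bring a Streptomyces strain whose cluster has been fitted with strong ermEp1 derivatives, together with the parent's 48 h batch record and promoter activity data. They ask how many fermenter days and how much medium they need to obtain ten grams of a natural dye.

1. Measure the new strain's schedule before quoting. These promoters can postpone production by about half a day and extend it by days, although the evidence is limited.

2. Assay triplicates beside the parent every 12 h for 96 h or more, until titers plateau. Stopping at 48 h can understate yield.

3. Divide ten grams by recovered grams per batch at the chosen harvest, rounding up. Promoter strength cannot predict this yield, because timing and operon balance also matter.

4. Multiply the batch count by medium volume and, separately, by measured duration plus turnaround.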